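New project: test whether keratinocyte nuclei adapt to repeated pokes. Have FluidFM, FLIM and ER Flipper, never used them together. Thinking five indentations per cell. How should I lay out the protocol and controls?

Five is a sensible start. I'd make the main comparison poke five against poke one within each cell, after a pilot showing that one poke gives a measurable response and how long recovery takes.

Stain with 1 µM ER Flipper for 15 to 30 minutes, keeping calcium, confluence and temperature fixed. Excite near 485 nm at 20 MHz and collect around 600 nm. Check for background from the cantilever and its laser, and synchronise the instruments with a shared trigger.

Use a roughly 5 µm bead held on a FluidFM micropipette, reserving sharp tips for studying puncture. Record a minute of baseline, indent 1 to 2 µm at 1 µm/s, hold for 30 seconds and allow about three minutes between pokes. Analyse the nuclear rim and peripheral ER separately, and keep the force curves for stiffness. If you move to deep pokes with sharp tips, choose a sharpened cylinder, since withdrawing a pyramid can raise lifetime further, probably by stressing the cell again. Check by imaging just before and after retraction.

Interleave unpoked cells imaged identically, contact-only cells, and cells poked once at the time of poke five. That last group best separates adaptation from time and light exposure. Aim for ten cells per group on each of three days, checking a subset for rupture with a spectrally separate NLS reporter.

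A shrinking response from a recovered baseline suggests adaptation, while a creeping baseline suggests incomplete recovery. A sixth poke after 20 minutes' rest is worth adding, since a restored response argues against damage.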